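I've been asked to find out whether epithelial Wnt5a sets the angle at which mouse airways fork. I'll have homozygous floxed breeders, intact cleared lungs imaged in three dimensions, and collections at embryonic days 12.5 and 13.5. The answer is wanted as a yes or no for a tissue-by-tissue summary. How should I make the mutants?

Most people would worry about mounting distorting the angles, but these lungs will be imaged whole, without flattening.

What bothers me is that a "no" requires my tool to have acted in nearly every cell by a particular day. Coverage can be patchy or late, and the cells left out pull the groups together. I remember that a fluorescent activation reporter misses most activated heart fibroblasts soon after an infarct, probably because it trails the protein, so the supposedly negative group is full of positives.

My mutant epithelium could likewise be full of working cells. Since Wnt5a is secreted, they might cover for the rest, and I'd enter a false "no". Even 80% allele deletion leaves 20–40% of cells with a good copy.

So I won't rely on Shh-Cre just because it is early and standard. It can leave branching normal where the later Sox9-Cre produces defects, probably owing to incomplete deletion. Not every lab finds this, so I need my own measurement. I'll breed both, include Cre-only embryos and probe the floxed exon on both days. If deletion is patchy I'll try flox/null, and if the drivers disagree I'll also examine Sox9-Cre activity in cartilage precursors. Without near-complete loss, my entry will read "no defect detected in this genotype; requirement not excluded".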